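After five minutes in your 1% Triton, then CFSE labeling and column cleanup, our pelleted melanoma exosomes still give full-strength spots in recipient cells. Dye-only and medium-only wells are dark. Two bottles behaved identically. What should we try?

First check that the treatment actually destroys the particles. Vesicles in a concentrated pellet may survive five minutes in Triton, and protein aggregates can also bind CFSE, elute with vesicles and give similar spots. Your dark wells exclude neither, and two matching bottles make faulty detergent unlikely.

Dilute an aliquot to supply more detergent per vesicle and give it 30 minutes in 1% Triton with vortexing. If the spots disappear, adopt that treatment. Otherwise, examine the eluate by electron microscopy: bilayers mean incomplete lysis, while particles without them suggest aggregates.

For aggregates, try a bottom-loaded iodixanol gradient before labeling. Melanoma cells can also release melanosomal material, especially if the pellet is brown, so preclear at 10,000 g for 30 minutes. Collect marker-positive fractions around 1.08 to 1.15 g/mL and repeat the detergent comparison.

If the spots persist even after purification, switch to a reporter such as CD63-mCherry. Exosome uptake remains possible, but for now call the signal cell-associated CFSE-labeled material.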